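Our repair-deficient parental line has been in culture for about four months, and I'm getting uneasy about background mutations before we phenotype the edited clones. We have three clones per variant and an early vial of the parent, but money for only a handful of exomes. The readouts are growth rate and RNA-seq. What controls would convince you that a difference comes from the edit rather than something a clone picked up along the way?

Reverting the edit and seeing the phenotype disappear would convince me most, followed by agreement across independent clones. Exomes alone won't settle it, because every repair-deficient clone will carry many private mutations.

1. Check that your three clones came from separate editing events, ideally separate transfections. Siblings can share a passenger.
2. Compare them with at least three, preferably five or six, unedited clones taken through the same procedure. Bulk parent averages away the clonal variation you need to measure.
3. Treat the clone as the replicate. Match passage numbers, measure growth on three occasions and spread genotypes across RNA-seq batches. Look for an effect in all three clones that exceeds the spread among controls.
4. For key variants, revert the edit in one or two clones and compare with non-reverted subclones from that experiment. Wild-type cDNA rescue is quicker for loss of function. Remaking the edit in the early vial is a good alternative.
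5. Spend the exomes on the early parent, the current parent and the three clones of your most important variant. Look for damaging changes shared by those clones but absent from controls, checking candidates by Sanger. RNA-seq also reveals expressed variants and large copy number changes.

Freeze everything now, test for mycoplasma and phenotype within about five passages of thawing. Four months alone is no reason to start over.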